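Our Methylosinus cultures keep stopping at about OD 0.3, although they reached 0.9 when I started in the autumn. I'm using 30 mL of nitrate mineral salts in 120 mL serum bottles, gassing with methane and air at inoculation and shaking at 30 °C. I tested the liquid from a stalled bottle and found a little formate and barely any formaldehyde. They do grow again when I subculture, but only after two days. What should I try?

Oxygen limitation is my first suspect, since your headspace supports only modest growth. Regas a stalled bottle, and if growth resumes, switch to 15 mL cultures with 20% methane in air, renewed daily.

Since they once reached 0.9, also check what has changed:

- Worn stoppers or a richer methane mix could reduce the gas supply, so replace the stoppers and check the ratio.
- The medium may be off. Check that the pH stays near 6.8, and try fresh trace elements with iron and 5 to 10 µM copper.
- A contaminant may be consuming oxygen. Check by microscopy and on nutrient agar without methane.

Your readings argue against formaldehyde poisoning, and starvation would explain the lag, so subculture before they stall. If nothing helps, revive an autumn stock.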